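Can cells look fine and still have changed? I've been reading about purified adult rat insulin-producing cells, which divide in response to glucocorticoids if dosed early. After about a week without serum they remain alive but can no longer respond. The cause is unknown.

Rat visceral fat has a related habit. Collected midway through the light period, it responds to angiotensin II in culture. Collected at lights-on, it seems indifferent, probably for lack of a relay protein. In both, the moment of starting is a hidden treatment.

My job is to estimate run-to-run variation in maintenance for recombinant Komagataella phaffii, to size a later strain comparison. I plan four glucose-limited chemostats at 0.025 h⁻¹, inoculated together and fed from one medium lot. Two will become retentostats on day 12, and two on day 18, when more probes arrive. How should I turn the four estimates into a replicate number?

My supposed replicates would enter the test at different ages, and a common test needn't undo that. Chemostat days are my version of days without serum, and a steady biomass reading may reassure me as falsely as viability does there. I could mistake a systematic difference for noise and demand far too many replicates.

In this yeast, waiting 18 days rather than 12 can almost double retentostat maintenance and lower viability and yield. Only about five extra generations are involved, and the reason is unknown. The evidence is from one strain, so I can't apply a correction factor. I'll start the second pair six days later and switch all four at about seven volume changes, after confirming steady state. If durations still differ, I'll fit each run and calculate variation only within matched groups.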